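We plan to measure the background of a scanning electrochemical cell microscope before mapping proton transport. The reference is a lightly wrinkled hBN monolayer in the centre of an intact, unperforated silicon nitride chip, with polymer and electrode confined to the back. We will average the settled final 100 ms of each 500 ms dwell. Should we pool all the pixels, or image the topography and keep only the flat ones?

Charging on contact is the familiar concern, but only settled current enters these averages.

More interesting is the raised, permeable sheet, since gaps beneath such a sheet can join an apparently isolated spot to a distant reservoir. On perforated chips, protons can cross monolayer hBN and follow a wrinkle to a polymer-backed hole, probably through trapped water. There, wrinkles must be traced, even to neighbouring holes, before anything is called a blank or a leak.

That route needs an exit, and this chip has no holes anywhere. Every cavity ends against solid nitride, so ridges are as isolated from the polymer as flat areas. Pool all the pixels, and report their mean and spread as the background.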